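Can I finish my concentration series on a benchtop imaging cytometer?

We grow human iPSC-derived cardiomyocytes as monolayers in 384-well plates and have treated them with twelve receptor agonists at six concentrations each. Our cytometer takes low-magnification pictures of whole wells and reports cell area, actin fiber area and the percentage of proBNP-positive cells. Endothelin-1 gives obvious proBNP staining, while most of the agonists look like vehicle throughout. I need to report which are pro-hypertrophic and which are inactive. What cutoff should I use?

No cutoff on those images will justify "inactive" yet. Run qPCR for NPPA and NPPB on all twelve agonists, especially the ones with flat curves.

In these cells, a compound can raise those transcripts two- to fivefold without registering in proBNP staining or low-magnification morphology. Endothelin-1 is so strong that seeing it stain says little about your sensitivity to moderate agonists. Even endothelin-1 can leave cell area unchanged and lower detected fiber area by about a fifth, while the fibers stain roughly a third brighter.

1. Use cells at least 30 days old, in wells large enough to give sufficient RNA. Check the yield first if you choose 96-well plates.
2. Treat for 24 hours without serum, at nontoxic concentrations. Include vehicle, 100 nM endothelin-1 and a moderate control such as 10 nM bryostatin-1.
3. Measure both genes, because a weak agonist may move only one, along with ACTB and 18S.
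4. Average technical replicates. Subtract the mean reference Cq from each target Cq to get ΔCq. Fold change is 2^−(ΔCq treated − ΔCq vehicle).
5. Repeat in independent differentiations, ideally four or five, and calculate confidence intervals across those.
6. Set your hit threshold from the scatter in vehicle. You can start at 1.5-fold, although that value is unvalidated.
7. Report an agonist as inactive only if both controls responded and the upper confidence limits for both genes lie below the threshold. Retest anything ambiguous.

Keep the cytometer for supporting evidence. Read perinuclear proBNP at 24 hours, with brefeldin A for the final three, and cytoskeletal area and intensity at 48 hours. Don't fail a plate for lack of enlargement, and let images exclude compounds only once they reliably detect bryostatin-1.

The evidence here comes from one line on gelatin at 10x, so pilot both controls on your instrument. Also, raised transcripts show hypertrophy-associated signaling and do not prove growth.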